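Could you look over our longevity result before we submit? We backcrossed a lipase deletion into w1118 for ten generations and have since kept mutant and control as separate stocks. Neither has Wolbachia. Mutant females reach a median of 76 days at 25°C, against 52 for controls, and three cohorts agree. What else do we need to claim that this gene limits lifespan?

Curves like these arise either when a mutation extends life or when something shortens the control's. Separate stocks keep their own infections, and Nora virus, which spreads through feces, is common and usually unnoticed. Backcrossing and excluding Wolbachia do not control for it, and every repeat cohort can inherit it. A control that loses a fraction f of its lifespan gives an unaffected mutant an apparent gain of f/(1−f), so losing a third would explain your whole result.

Your 52 days is the warning. Healthy wild types can reach 70–90 days, depending on diet, sex, and background, so your mutant may simply be normal. Allow at least two generations for preparation.

1. Screen both stocks by RT-qPCR for Nora, and ideally Drosophila A, C, and sigma viruses. Include a positive control and a host reference gene. Use flies at least three weeks old, since younger ones may have low titres.
2. If either is positive, treat both. Soak embryos in 3% bleach for three minutes, then rinse twice in distilled water for one minute each. This will not remove sigma, which travels inside the egg.
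3. Restore bacteria through fresh food or cultured commensals. Never use feces or spent food from untested flies, including your w1118.
4. Retest descendants before collecting, handle clean stocks separately, and retest aged flies from every cohort. Routine flipping appears to spread infection.
5. Repeat with a second wild type alongside, watching for abdominal bloating as a nonspecific warning. Compare medians from at least three independent cohorts by ANOVA with multiple-comparison correction, because treating flies as independent can turn vial effects into genotype effects.

If the control catches up, your claim is unsupported. If the gap holds, move to rescue or an independent allele. Evidence on Nora's cost is limited, and bleach removes other microbes too, so recovery alone would not identify the agent.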